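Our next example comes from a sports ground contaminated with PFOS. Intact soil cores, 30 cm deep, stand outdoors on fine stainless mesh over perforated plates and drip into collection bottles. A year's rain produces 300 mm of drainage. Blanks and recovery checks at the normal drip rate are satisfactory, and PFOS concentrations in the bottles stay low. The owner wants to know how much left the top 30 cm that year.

Can we take those low concentrations at face value? With drained sand beneath the cores, we would hesitate, because its air-water interfaces can delay PFOS by very roughly 65 mm of drainage per centimetre. These cores rest on mesh, so there is no bed to store what they release. Any retention within the soil belongs in our answer. Go ahead and multiply each bottle's concentration by its volume, add the masses, and divide by the core's area. Report that as the year's leaching, with the variation among cores.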